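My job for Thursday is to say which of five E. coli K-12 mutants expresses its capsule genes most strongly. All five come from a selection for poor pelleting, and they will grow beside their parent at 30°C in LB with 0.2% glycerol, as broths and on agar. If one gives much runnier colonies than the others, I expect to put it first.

I need to measure the capsule transcript wza by quantitative reverse-transcription PCR, normalizing to 16S rRNA and then the parent, in exponential and 24-hour broths. Among these mutants grown this way, the slimiest has the lowest expression in broth, perhaps because slime reflects shed polymer.

Attached polymer keeps these cells suspended, so before harvesting I will spin 1 ml at 3,300 × g for 10 minutes beside the parent. If turbidity remains, I will keep the liquid, try a harder, longer spin and verify recovery. The wza values will decide first place at each time.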